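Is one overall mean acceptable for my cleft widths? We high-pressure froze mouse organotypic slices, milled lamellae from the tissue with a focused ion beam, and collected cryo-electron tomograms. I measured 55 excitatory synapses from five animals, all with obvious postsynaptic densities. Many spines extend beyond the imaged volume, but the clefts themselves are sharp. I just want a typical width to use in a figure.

Best answer: Yes. Pooling becomes misleading with terminals isolated from homogenates, where those left with an open scrap of postsynaptic membrane can have clefts around 30% wider than normal. In that material, you would measure terminals with sealed postsynaptic compartments separately as a control.

Your synapses were still in tissue when frozen. A spine that runs out of the volume was merely cropped by milling or imaging after its spacing was locked in ice. Average within each animal, then report the mean and spread across animals, stating your membrane landmarks.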